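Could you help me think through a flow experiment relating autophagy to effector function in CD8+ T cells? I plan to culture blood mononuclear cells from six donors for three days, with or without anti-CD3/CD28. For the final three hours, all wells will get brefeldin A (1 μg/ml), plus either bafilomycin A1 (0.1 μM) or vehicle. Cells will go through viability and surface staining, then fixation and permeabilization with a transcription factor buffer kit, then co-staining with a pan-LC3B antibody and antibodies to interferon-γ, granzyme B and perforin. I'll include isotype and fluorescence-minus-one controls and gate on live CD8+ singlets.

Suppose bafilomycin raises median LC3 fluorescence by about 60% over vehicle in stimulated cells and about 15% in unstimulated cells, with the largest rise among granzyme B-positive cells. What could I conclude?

My first question is what the LC3 signal contains. A pan-LC3B antibody sees both cytosolic LC3-I and membrane-bound LC3-II, and fixing before permeabilization can retain both. That makes raw brightness a poor measure of autophagosome content, especially in enlarged, activated cells. Here, though, each culture is compared with its own vehicle control. To explain the rise, bafilomycin would have to increase LC3-I substantially within three hours, and preferentially in stimulated cells. Blocked lysosomal degradation of LC3-II is much more likely.

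Could background distort the percentages instead? For equal fractional LC3-II accumulation to read as 60% and 15%, the responsive share of baseline signal would have to be four times smaller in resting cells. Some difference is plausible, but stimulated cells are probably brighter to begin with, so their absolute gain should be more than fourfold greater. I would trust the direction without treating the ratio as exact.

I also wonder whether bafilomycin changes the effector gates. Neutralizing lytic granules promotes perforin degradation, so I would take perforin measurements from vehicle wells. Granzyme B should be less affected over three hours, and similar positive fractions in both arms would confirm that I am comparing equivalent populations.

I would conclude that stimulated CD8+ T cells have greater lysosomal LC3B turnover, consistent with increased autophagic flux, and that this is greatest in granzyme B-positive cells under these brefeldin-treated conditions. I would report each donor's absolute bafilomycin-minus-vehicle difference alongside the percentage, and compare granzyme subsets within stimulated wells at similar forward scatter. The result associates autophagy with effector differentiation. Showing that effector function depends on it would take a perturbation such as ATG5 or ATG7 deletion.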